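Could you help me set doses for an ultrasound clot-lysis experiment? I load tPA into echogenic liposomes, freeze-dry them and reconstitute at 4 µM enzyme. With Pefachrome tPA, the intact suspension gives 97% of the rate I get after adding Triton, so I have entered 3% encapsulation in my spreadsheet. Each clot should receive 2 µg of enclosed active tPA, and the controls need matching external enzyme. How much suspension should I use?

Your 3% comes from a small peptide substrate applied to freeze-dried echogenic liposomes, in which enclosed tPA can cleave that substrate without lysis. Enclosed enzyme then counts as external, so you could dose several times too high. Measure the fraction again with PAI-1, a protein inhibitor from which enclosed tPA is shielded.

1. Prepare four equal-volume tubes in 20 mM HEPES, 130 mM NaCl, pH 7.4, containing liposomes plus buffer (A), PAI-1 (B), Triton X-100 (C), or both (D). Treat matched free tPA identically.
2. Give C and D 0.5% Triton for five minutes at room temperature. Then give B and D a two- to fourfold molar excess of active PAI-1 over total tPA for five minutes.
3. Dilute 40-fold, then serially, in buffer containing 1 mg/mL BSA.
4. Mix 100 µL with 100 µL of 2 mM substrate. Record blank-corrected initial slopes at 405 nm, using dilutions where rate is proportional to concentration.
5. Calculate the enclosed percentage as **100 × B/A**. Report 100 × D/C as background, or subtract it for a conservative estimate.

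Activity in B may resemble failed inhibition, but it is the pool you want to dose. Confirm that free tPA is almost fully inhibited, that D falls well below B, and that more PAI-1 leaves B unchanged. This establishes shielding without proving a location in the lumen.

Results vary between laboratories, so recheck C against A after correcting for Triton's effect on free tPA. If corrected C is clearly higher, use it in 100 × [1 − (A − B)/C].

Finally, multiply your total active tPA concentration in µg/mL by the enclosed fraction, and divide 2 µg by that product to obtain milliliters per clot. Match your controls to the remaining, PAI-1-sensitive enzyme in that volume.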